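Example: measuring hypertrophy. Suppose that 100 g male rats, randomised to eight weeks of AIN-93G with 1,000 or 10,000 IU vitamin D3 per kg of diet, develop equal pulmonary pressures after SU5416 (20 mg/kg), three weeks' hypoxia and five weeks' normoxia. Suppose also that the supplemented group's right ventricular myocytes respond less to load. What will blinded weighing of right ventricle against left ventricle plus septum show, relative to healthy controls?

Both diseased groups will have a higher ratio of right ventricle to left ventricle plus septum than healthy controls, but the rise will be smaller in the supplemented rats. As rough guides, healthy rats sit near 0.25, and rats on the standard diet should reach 0.5 to 0.7. The supplemented group should fall between the two, by a margin that depends on how much its myocytes' response is blunted.

SU5416 with hypoxia narrows and occludes small pulmonary arteries, and the resulting hypertension persists after the return to room air. The right ventricle therefore spends weeks pumping against a raised load. Its myocytes thicken, and the free wall gains mass. The left ventricle faces no comparable load, so it serves, with the septum, as an internal reference for the size of the animal. Since pulmonary pressures are equal in the two diet groups, the stimulus to grow is about the same, and myocytes that respond less will add less muscle.

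A ratio can also move through its denominator, so it is reasonable to ask whether the extra vitamin D could alter left ventricular mass. That would take something substantial, such as hypercalcaemia with poor growth or systemic hypertension. A rat eating roughly 20 g a day receives about 200 IU from the richer diet, well short of the intake expected to cause toxicity over eight weeks. Modest differences in growth affect both ventricles and largely cancel, while randomisation and blinding keep starting size and dissection technique from favouring either group.

The weights will thus show right ventricular hypertrophy that is reduced, though still present, with supplementation. At equal pressures, that reduction reflects the heart's weaker growth response to its load.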